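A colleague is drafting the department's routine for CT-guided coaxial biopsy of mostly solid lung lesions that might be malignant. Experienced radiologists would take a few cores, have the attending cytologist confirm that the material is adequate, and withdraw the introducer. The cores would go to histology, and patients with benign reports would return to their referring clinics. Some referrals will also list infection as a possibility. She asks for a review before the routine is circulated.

A quick benign verdict under this routine would falsely reassure some patients with cancer. Cores miss about a tenth of cancers in these lesions, and checking adequacy does not close the gap. A cell block from a post-core aspirate recovers about half of the misses, and about a third of those recovered have cores that read as benign. The block cannot replace cores, since alone it misses about three cancers in ten. Its value is that the two fail partly in different patients.

I recommend the following revisions.

1. Agree with pathology and microbiology on the minimum volume each needs.

2. Take two or three cores. One workable setup is an 18-gauge needle in a 17-gauge introducer, or a 20-gauge needle in a 19-gauge introducer.

3. Remove the gun, connect a 10 mL syringe to the introducer, and aspirate before withdrawing. Omit this if the patient becomes unstable.

4. Put part of the aspirate in 10% formalin for a cell block, whatever the adequacy check shows.

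5. Where infection is possible, keep some sterile and unfixed for tuberculosis PCR and mycobacterial and fungal culture, and ask for organism stains on the cores.

6. Call the biopsy positive if either specimen is malignant. Continue investigating suspicious lesions after two negatives, since about one cancer in twenty escapes the pair.

7. Report the block and any extra core separately from the routine cores, and trace negative biopsies to a final diagnosis. Count the confirmed cancers that routine cores miss and how many each addition recovers.

If that audit shows that your cores seldom miss, or that one more core retrieves as many cancers, the department can reasonably return to cores alone. If the block retrieves more, keep it. A hundred procedures will yield too few misses to call the two equivalent, so circulate the routine with the cell block as standard.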